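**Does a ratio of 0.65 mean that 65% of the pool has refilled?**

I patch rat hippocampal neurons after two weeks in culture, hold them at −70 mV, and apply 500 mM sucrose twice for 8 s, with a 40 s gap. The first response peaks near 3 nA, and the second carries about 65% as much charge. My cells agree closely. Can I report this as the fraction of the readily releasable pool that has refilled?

**Best answer:** Not yet. Sucrose itself can raise access resistance, reducing the second response consistently enough to give tidy ratios. It may roughly double, though that figure is thinly supported. At your amplitude, an extra 8 MΩ uncompensated would cut the peak by about a quarter despite complete refilling, with charge usually affected less.

Add a 5 mV hyperpolarizing step 100 ms before each pulse, calculate resistance as step size over peak capacitive current, and report both values. Call 0.65 relative recovery, and compare it between groups with similar amplitudes and resistance changes.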